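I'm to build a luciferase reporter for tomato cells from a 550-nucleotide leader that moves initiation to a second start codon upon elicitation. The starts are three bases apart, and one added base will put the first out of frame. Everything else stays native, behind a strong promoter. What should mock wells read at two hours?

My off state rests on one tiny edit. Such edits often spare some activity, which abundance magnifies. Sediment bacteria supposedly blocked with octyne can keep oxidizing ammonia, and archaea get the credit.

Here, some ribosomes probably scan past the first start, and the frameshift does nothing about them. With so much transcript, I suspect mock wells will glow, and I could mistake that for resting immunity. Untransformed cells will give me a true zero.

I'll also build a version with the whole leader, a strong Kozak context at the first start and 15 spacer nucleotides, making 19 bases between the starts. In the one characterized leader, neither strengthening nor spacing suffices alone, and induction survives both. Tomato may differ, so I'll compare my two versions with and without elicitor.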